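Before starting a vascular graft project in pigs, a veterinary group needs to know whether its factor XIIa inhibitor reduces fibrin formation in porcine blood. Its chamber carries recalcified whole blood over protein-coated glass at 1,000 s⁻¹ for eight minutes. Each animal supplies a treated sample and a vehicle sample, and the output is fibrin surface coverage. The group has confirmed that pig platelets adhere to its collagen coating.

The design follows from how coverage arises. As a simple model, suppose fibrin appears after a lag L and spreads at rate r. Coverage at eight minutes is then C = r × (8 − L), or zero if L exceeds eight.

On collagen alone, the obvious surface, the lag uses up most of the run. Vehicle coverage is close to zero, so even complete inhibition changes little.

Immobilised tissue factor (TF) shortens the lag. If it bypassed factor XIIa entirely, treated and vehicle samples would still match. In human blood at arterial shear, however, factor XIIa can keep contributing, so blocking it can remove more fibrin with TF present.

The primary surface should therefore be collagen overlaid with TF, downstream of a plain collagen spot. Start near 500 pM and titrate until vehicle fibrin forms mainly in minutes four to eight. Calculate Δ = C(vehicle) − C(inhibitor) per animal and surface, then Δ(with TF) − Δ(without TF), and state the baselines.

Human findings are limited and inconsistent across laboratories, and may not transfer to pigs. Check first that corn trypsin inhibitor reduces porcine fibrin on this surface, and retitrate TF if it fails.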